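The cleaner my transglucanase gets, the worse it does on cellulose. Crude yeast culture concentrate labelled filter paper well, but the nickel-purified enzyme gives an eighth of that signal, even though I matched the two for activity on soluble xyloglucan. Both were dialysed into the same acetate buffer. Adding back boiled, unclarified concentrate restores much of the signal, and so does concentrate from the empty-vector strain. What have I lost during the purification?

You've most likely lost the bulk protein and other yeast polymers that acted as a blocking agent. Without them, pure enzyme probably sticks to the paper and reaches few chains, a loss that matters much less with soluble xyloglucan. Rescue by boiled and empty-vector material fits that, and dialysis argues against a small cofactor.

Try 3% BSA (30 mg/ml), mixed with the enzyme before it touches the paper, since a routine 0.1% can be far too little. The dose needed may vary, so titrate 0, 0.1, 0.5, 1, 3, 5 and 10% on both paper and xyloglucan. Alongside, run enzyme with boiled concentrate, and enzyme on paper that has been soaked in BSA and rinsed. Rescue confined to cellulose, or by precoating, points to surface blocking. A rise on both donors suggests stabilisation. Use the lowest dose giving near-maximal activity on paper in all your assays, and rematch the preparations on xyloglucan with it present.

To check retention, leave enzyme on humid paper overnight without acceptor at each BSA level, elute in buffer for six hours and assay on xyloglucan against identically handled enzyme without paper. Recovery that rises with BSA supports adsorption.

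If even high BSA fails, try 0.05% Tween 20, then consider yeast mannans or mannoproteins, which survive boiling and dialysis. Spin the boiled concentrate and test the pellet and supernatant, with and without protease, boiling again before the assay. Loss of rescue after protease implicates protein, while survival suggests polysaccharide. Meanwhile, a single frozen batch of boiled empty-vector concentrate will serve as your additive.

Include an additive-only blank and wash the papers thoroughly, because precipitate in unclarified concentrate can trap labelled acceptor and mimic a rescue.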